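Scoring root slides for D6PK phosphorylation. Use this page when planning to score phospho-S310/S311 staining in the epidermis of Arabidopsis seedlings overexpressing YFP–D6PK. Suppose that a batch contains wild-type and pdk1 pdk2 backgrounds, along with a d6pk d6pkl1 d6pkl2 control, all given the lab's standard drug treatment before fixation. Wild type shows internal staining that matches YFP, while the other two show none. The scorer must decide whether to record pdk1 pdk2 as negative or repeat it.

1. Confirm that the batch record shows 10 µM brefeldin A for 30 minutes. Blank slides can mislead when this is omitted, because the antibody leaves untreated wild-type D6PK unstained at the plasma membrane.
2. Check the controls. Internal staining that follows YFP in wild type, with none in the triple knockout, shows that both treatment and staining worked.
3. Check that YFP is visible in the pdk1 pdk2 cells. This confirms that the tagged protein is present.
4. Read the genotype. These plants lack the upstream PDK1 kinases, and brefeldin A reveals no staining in their root epidermis or cortex unless PDK1 is restored. A blank is therefore the expected result, and calls for no extra drug or antibody.
5. Describe the result as an absence of detectable staining. D6PK trafficking is also partly insensitive to the drug in this mutant, so the image alone does not separate the loss of kinase activity from altered trafficking.
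6. Record pdk1 pdk2 as an expected negative and accept the batch without repeating it.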